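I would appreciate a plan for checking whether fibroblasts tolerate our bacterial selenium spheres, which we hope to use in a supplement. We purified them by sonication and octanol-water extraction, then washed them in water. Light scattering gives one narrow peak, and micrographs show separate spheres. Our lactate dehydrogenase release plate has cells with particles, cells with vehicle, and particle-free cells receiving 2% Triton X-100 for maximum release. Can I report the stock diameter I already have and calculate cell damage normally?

Yes, you can do both. Triton would be a concern if it touched the particles. It removes less of their lipid-rich cap than boiling 10% SDS but can aggregate them more, and SDS itself may or may not increase diameter. Results vary among laboratories, so anyone using either wash should check cap composition and aggregation separately on their own material.

Your Triton goes only into wells without particles. The stock you dose is the stock you sized, so proceed as usual.

1. Seed equal numbers of cells and let them attach. Allow at least three wells per condition.
2. Mix the stock and prepare a dilution series in medium, keeping the volume of added water constant, including in the vehicle wells.
3. Include medium-only blanks and cell-free blanks for each particle dose, since red selenium can contribute absorbance. Also test a known amount of enzyme with and without particles as a routine interference check.
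4. Incubate for your chosen exposure period. Near the end, add Triton to the maximum-release wells for the time your kit specifies.
5. Spin the plate and transfer equal volumes of supernatant to a fresh one, changing tips between conditions.
6. Add the assay reagent, read at the specified wavelength, and subtract the matching blanks. Confirm that maximum release falls within the linear range.
7. Calculate percent cytotoxicity as 100 × (sample − vehicle)/(maximum release − vehicle).
8. Repeat with independent cultures and particle batches, then plot the mean and spread against dose.

Report your existing diameter and polydispersity as properties of the stock in water, alongside the micrographs. Size in culture medium can differ, as with any nanoparticle, but your lysis control gives you no reason to characterize the cap or size the stock again.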